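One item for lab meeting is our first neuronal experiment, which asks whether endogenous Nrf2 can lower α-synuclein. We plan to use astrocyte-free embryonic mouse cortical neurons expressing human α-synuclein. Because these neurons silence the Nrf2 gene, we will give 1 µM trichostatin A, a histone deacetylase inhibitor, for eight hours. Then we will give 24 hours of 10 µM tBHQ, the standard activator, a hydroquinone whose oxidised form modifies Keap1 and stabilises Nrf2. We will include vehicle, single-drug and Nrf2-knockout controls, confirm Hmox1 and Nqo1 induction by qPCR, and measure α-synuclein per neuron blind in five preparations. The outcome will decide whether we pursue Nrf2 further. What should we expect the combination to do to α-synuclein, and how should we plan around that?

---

The tempting prediction is that trichostatin A reopens the gene, tBHQ stabilises the protein, and α-synuclein falls. I need to see whether each step holds in these cultures.

Trichostatin A could alter expression of the α-synuclein construct, but the single-drug and knockout arms should expose that. It might fail to restore Nrf2, but Hmox1 and Nqo1 would tell me. Neither is likely to mislead us unnoticed.

What about tBHQ itself? It is standard in cells such as astrocytes and liver cells, which already have Nrf2 and ample antioxidant capacity. Its active form is a quinone that consumes glutathione and can redox cycle. Those cells tolerate the insult because they detoxify it and promptly make more defences. Our neurons have silenced that programme, and I know that neurons also rely on astrocytes for glutathione precursors. We have removed those too. A routine 10 µM could therefore be toxic here.

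Would pretreatment rescue them? Eight hours may restore Nrf2 message, but Keap1 should keep degrading the protein until tBHQ arrives. Protective enzymes and glutathione would follow hours later, while the oxidant acts at once. Trichostatin A might protect somewhat, but I cannot rely on it.

Our controls would not repair that. Target transcripts could rise in a culture that is dying, and α-synuclein per neuron would describe only the survivors. It could fall because heavily loaded cells died, or rise because injury impaired clearance. Knockout neurons might die at a different rate, confusing that comparison too. We could abandon Nrf2 because of the activator.

I think oxidative injury obscuring the answer is more likely than clean lowering, although I am unsure of the toxic threshold in our medium. I will propose replacing tBHQ with a low-nanomolar triterpenoid such as CDDO-TFEA, which engages Keap1 without quinone cycling. Before committing the five preparations, we will choose a dose that induces the targets after trichostatin A while preserving live neuron counts over the full schedule. Only α-synuclein measured under those conditions should decide whether we pursue Nrf2.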